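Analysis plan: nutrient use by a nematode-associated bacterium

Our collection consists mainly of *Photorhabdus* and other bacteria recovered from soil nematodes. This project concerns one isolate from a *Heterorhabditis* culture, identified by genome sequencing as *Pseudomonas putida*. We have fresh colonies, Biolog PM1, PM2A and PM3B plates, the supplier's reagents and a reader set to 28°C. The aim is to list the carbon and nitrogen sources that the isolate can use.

The choice of inoculating fluid depends on the organism. Biolog's IF-0a is reported to inhibit growth and respiration in *Photorhabdus*, and the few strains examined cannot use inorganic nitrogen. That genus calls for ammonium-free M9 salts, with a little Casamino Acids on carbon plates and mannose on nitrogen plates. This isolate is *P. putida*, which assimilates ammonium and is routinely profiled in IF-0a. Sharing a habitat with *Photorhabdus* gives no reason to change its medium, so we will follow the standard procedure.

1. We will swab fresh colonies into IF-0a and prepare a final inoculum at 85% transmittance, with the supplier's recommended redox dye at 1×.
2. For PM1 and PM2A, we will use this suspension without added amino acids, which would supply carbon and could raise the background.
3. For PM3B, we will include the usual carbon supplement of 20 mM sodium succinate with 2 µM ferric citrate, leaving each well to supply the nitrogen.
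4. We will dispense 100 µL per well, preparing three plates of each type from separate cultures.
5. We will incubate at 28°C and record color every 15 minutes for 48 hours.
6. Before scoring, we will confirm that glucose on PM1 and ammonia on PM3B give clear signals and that the negative controls stay low. If these checks fail, we will examine culture viability, nutrient carryover and reagent preparation, then repeat the run.
7. We will call a substrate positive only when its replicate curves consistently exceed the negative control on the same plate. Substrates with conflicting replicates will be listed as unresolved.

The report will describe positive substrates as supporting respiration. Any claim that a substrate supports growth will require a separate growth assay.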